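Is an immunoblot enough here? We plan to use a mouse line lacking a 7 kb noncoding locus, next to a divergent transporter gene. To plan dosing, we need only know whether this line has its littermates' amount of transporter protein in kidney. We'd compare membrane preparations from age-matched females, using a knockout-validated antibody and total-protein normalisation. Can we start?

This resembles a risky design, in which something is removed and a change nearby is measured. A removal can abolish several functions together, which misleads when you credit the outcome to just one. With noncoding deletions, termination signals can vanish from both strands, letting surviving, unannotated promoters transcribe into even a divergent gene. Anyone claiming lost regulation should therefore first inspect stranded coverage across the interval in both genotypes.

You, however, are asking how much protein these particular animals have. Readthrough may well occur. If it alters the amount of transporter, that difference is real and belongs in your answer. If it merely makes untranslated RNA, your blot won't count it.

Go ahead as planned. Load within the linear range, treat each mouse as one replicate, and report the transporter level as a property of this line.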